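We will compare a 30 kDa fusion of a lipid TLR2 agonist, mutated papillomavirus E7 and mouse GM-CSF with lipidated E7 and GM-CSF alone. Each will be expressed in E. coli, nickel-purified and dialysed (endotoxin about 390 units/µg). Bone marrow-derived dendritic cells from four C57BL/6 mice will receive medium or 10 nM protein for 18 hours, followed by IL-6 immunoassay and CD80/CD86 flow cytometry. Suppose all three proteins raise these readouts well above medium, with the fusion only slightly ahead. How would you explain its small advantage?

A dendritic cell in this experiment meets everything that survived purification. At 10 nM, a 30 kDa protein is present at 0.3 µg/ml, bringing about 120 endotoxin units/ml, or roughly 10 ng/ml of LPS. Nickel purification and dialysis remove LPS poorly because it forms aggregates and clings to proteins, especially lipidated ones.

Within minutes, that LPS engages CD14 and TLR4 and activates NF-κB. IL-6 is secreted within a few hours, and CD80 and CD86 rise overnight. For contamination to be negligible, it would need to be roughly a hundredfold lower or more. At this level it can drive strong, possibly near-maximal activation by itself. The cell may also sense the lipid through TLR2, but by 18 hours both pathways have fed the same readouts. Strong IL-6 release with GM-CSF alone is a warning sign, since clean GM-CSF is a weak stimulus for it, particularly in cells grown in GM-CSF.

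The exposure also differs between wells. Lipidated E7 and GM-CSF are each roughly half the mass of the fusion, so at equal molarity and similar endotoxin per microgram, fusion-treated cells receive about twice as much LPS. Near the top of the dose-response curve, that would produce just a slight lead. The same ceiling could conceal a real benefit of the fusion.

The likeliest explanation is therefore a shared endotoxin response, with the small advantage reflecting a larger LPS dose or variation between preparations. It cannot be credited to cooperation between TLR2 and GM-CSF signalling. The proteins should be cleaned to below roughly 0.1 to 1 unit/µg, checking recovery because lipidated proteins can be lost with the LPS. They should then be titrated alongside matched LPS and a mixture of the two separate proteins. TLR4-deficient cells would reveal the remaining activity, and TLR2-deficient cells would test the lipid's contribution.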